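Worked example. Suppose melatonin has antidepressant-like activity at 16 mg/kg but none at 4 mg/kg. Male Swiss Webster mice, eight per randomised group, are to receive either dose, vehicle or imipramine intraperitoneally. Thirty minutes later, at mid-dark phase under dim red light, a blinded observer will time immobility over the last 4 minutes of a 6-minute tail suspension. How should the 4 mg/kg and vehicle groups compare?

The 4 mg/kg and vehicle groups should show about the same immobility time, with no significant difference expected.

The test reads antidepressant-like activity as a reduction in the time a mouse hangs motionless. Since 4 mg/kg has no such activity, those mice should behave like controls over the 240 seconds scored. Both groups share the injection, the 30-minute wait, the lighting and the circadian phase, while randomisation and blinding guard against systematic differences in allocation and scoring. With eight mice per group, the means will not match exactly, but individual values should overlap broadly.

One might ask whether melatonin could reduce immobility simply by making the mice more active, as stimulants do in this test. For that to separate these groups, 4 mg/kg would have to produce appreciable motor stimulation half an hour after injection. Melatonin is not a psychostimulant, however. Where it affects movement in rodents, it tends towards sedation, mainly at considerably higher doses, and that would lengthen immobility. There is no good reason to expect a motor effect large enough to matter at this dose.

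Reduced immobility should instead appear in the 16 mg/kg group and in the imipramine group, the latter confirming that the assay can detect an active drug. The 4 mg/kg mice should remain at the vehicle level.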